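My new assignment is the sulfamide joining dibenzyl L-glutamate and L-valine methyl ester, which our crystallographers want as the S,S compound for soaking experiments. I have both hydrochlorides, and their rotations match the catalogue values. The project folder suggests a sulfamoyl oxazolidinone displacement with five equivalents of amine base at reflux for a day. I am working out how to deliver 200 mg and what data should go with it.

I should make the sulfamoyl chloride without base, then couple it cold and quickly. A day in hot amine could invert either α-centre, however pure my bottles are, and leave me with two sets of signals of similar height.

So I will hold the glutamate salt, 2 M in acetonitrile, at 60 °C with 3.3 equivalents of sulfuryl chloride for 24 hours, with a gas trap fitted. After evaporation, an hour in ether, filtration and concentration, it goes into dichloromethane at 0.14 M with 1.1 equivalents of valine salt. Only once that is on ice will I add triethylamine, using 1.3 equivalents, or about 2.1 if it stalls. Half an hour at room temperature, acid and brine washes, and a column finish the job.

The case against hot base is thin, so I still need numbers. I will check crude and final carbon spectra for twinned lines and quantify by HPLC, co-injecting the D-valine analogue to prove separation. A correct mass cannot tell me which diastereomer I have.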